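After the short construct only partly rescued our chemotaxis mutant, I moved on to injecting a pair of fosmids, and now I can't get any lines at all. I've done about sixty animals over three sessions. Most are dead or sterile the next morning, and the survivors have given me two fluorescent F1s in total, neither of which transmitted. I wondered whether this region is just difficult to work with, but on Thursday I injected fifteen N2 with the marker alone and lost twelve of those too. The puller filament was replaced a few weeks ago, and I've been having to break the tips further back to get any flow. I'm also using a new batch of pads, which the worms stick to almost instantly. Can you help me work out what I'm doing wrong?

Your needles are probably too blunt, and the new pads are probably drying the worms out as well. Losing N2 with marker alone means there's no reason to blame the region yet.

- Fix the needle first, since a new filament changes the pull. Rerun the ramp test if your puller has one, check filament alignment, and adjust the heat until the taper matches a good needle. Aim for an opening of about a micron or less.
- Slow the drying by breathing on the pads, or make thinner ones with 2% agarose. Mount one worm at a time under plenty of halocarbon oil, and get it into recovery buffer within a minute or two.
- Prevent clogs, which also make you break tips back. Spin the mix at full speed for ten minutes and load from the top.

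To separate these, leave five worms on a pad for your usual time without injecting, and inject five on a borrowed, proven pad. Deaths in the first group implicate the pads, while leaking innards in the second implicate the needle. If borrowed needles and pads both fail, have someone watch your pressure and angle.

Return to the fosmids once about three quarters survive and marker alone gives lines. Start at 10 to 20 ng/µl each, with marker and carrier to 100 ng/µl, and single at least 30 fluorescent F1s, since often only one in ten transmits.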